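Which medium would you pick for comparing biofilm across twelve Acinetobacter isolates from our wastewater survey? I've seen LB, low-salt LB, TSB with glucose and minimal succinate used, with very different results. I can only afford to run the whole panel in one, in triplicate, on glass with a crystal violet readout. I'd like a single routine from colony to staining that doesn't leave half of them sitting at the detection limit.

I'd pick low-salt LB (10 g tryptone, 5 g yeast extract and 5 g NaCl per litre). It should support all twelve, whereas minimal succinate risks confusing poor growth with poor attachment, and the response to glucose varies between isolates. Succinate is the better choice only if nutrient-poor conditions are your actual question.

Grow a fresh colony in broth for about 24 hours at 30°C, since some environmental Acinetobacter struggle at 37°C. Leave these starters unshaken, because in A. baumannii that gives much more biofilm on glass than shaking, even from the same starting OD. Mix, dilute straight to OD600 0.05 and put 2 mL into identical new borosilicate tubes, which capture the ring that forms at the air-liquid interface. Incubate without shaking for 48 hours at 30°C, including sterile blanks and a known biofilm former such as ATCC 19606.

Remove the culture and read its OD600, then rinse gently three times with water and air dry. Stain with 2.5 mL of 0.1% crystal violet for 15 minutes so that the ring is covered, rinse until clear, and dry. Elute in 3 mL of 30% acetic acid and read at 590 nm. Run your triplicates on separate days.

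Try three or four dissimilar isolates first at 24 and 48 hours, and switch to 24 if the films are sloughing later. The static starter's advantage is uncertain in other species, at 30°C or beyond 24 hours, so include shaken starters in this pilot, then use one method for all twelve. Some may still sit near the blank. If they grew well, report them as weak formers under these conditions, because no medium will make every isolate stick.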